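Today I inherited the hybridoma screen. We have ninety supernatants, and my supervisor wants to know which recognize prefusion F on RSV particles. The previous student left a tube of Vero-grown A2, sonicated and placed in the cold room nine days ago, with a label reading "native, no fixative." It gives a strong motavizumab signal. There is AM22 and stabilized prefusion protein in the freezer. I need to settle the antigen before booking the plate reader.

I doubt that label. F refolds irreversibly without any chemical help, and after sonication and nine cold days I expect AM22 to read near background. Motavizumab binds both conformations, so its signal cannot reassure me. I could end up discarding exactly the clones we want, and fixing this tube now would restore nothing.

I will request a fresh harvest, scraped and clarified cold with no sonication, and screen that same day. We can start around 60 hours after infection and adjust by prefusion level.

To obtain that level, I will titrate virus and stabilized protein in a sandwich ELISA with capture that obstructs neither detector. At a linear-range absorbance, standard concentration times sample dilution factor gives each detector's estimate. Then I divide AM22's estimate by motavizumab's.

Retests will need antigen fixed on harvest day. I will try formaldehyde concentrations around 0.05% for 12–24 hours at room temperature, plus an untreated control, since the window is only loosely established. I want the middle of the range that keeps both ratio and total F, with inactivation confirmed separately.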